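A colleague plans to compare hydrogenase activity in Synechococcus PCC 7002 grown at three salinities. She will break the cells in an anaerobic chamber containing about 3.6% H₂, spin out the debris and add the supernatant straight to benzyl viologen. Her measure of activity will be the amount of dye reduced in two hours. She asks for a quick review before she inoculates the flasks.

The two-hour endpoint assumes that the reaction keeps running. In cleared Synechocystis PCC6803 extract under this atmosphere, net dye reduction stops after about half an hour, even without air contact. Desalting into anoxic buffer and adding 2.5 mM reduced glutathione roughly doubles the maximal rate and carries it past two hours. Whether Synechococcus behaves likewise is an open question, so she needs a pilot.

She should split one extract four ways: untreated, desalted, glutathione only and both. The column dilutes about fivefold, so protein must be equalized. She should record for 200 minutes, include a thiol-only blank and any activation she normally uses, and subtract matched hydrogen-free blanks. Everything must stay anoxic, since seconds in air cost Synechocystis extract about 90% of its initial rate, and recovery with glutathione is slow and partial.

The salinity comparison should wait for that pilot. She should adopt both steps if they win, one if it does equally well, and her usual preparation if nothing beats it.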